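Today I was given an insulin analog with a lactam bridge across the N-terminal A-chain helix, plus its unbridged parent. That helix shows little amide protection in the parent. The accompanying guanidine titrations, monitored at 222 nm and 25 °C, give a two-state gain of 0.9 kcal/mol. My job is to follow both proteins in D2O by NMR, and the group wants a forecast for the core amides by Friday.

Normally I'd quote exp(ΔΔG/RT), nearly fivefold slowing, but that credits the whole CD shift to the core. Ellipticity also sees this loose helix, and bracing it can move the titration without making core opening much rarer. I'll forecast little core slowing, with fivefold as a probable maximum. The precedent is slim, so I'll test it by sampling both proteins identically, from a quarter to three parent half-lives, aiming for 5% rate precision and adding some late points. Early spectra will cover amides beside the lactam, where I expect larger changes.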